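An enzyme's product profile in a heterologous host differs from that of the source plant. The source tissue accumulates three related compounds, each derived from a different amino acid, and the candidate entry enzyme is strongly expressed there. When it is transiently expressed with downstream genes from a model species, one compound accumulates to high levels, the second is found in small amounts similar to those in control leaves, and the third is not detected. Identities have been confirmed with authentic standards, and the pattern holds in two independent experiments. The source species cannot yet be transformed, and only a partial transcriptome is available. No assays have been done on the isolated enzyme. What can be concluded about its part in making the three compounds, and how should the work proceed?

The candidate very probably catalyses the entry step for the first compound, provided that accumulation depends on adding it to the downstream genes. Its role in the other two remains open. Control-level amounts of the second could come from the host, the candidate or both, while absence of the third does not exclude activity. Strong expression in the source tissue is supportive, but says nothing about specificity.

Three explanations deserve attention:

- The borrowed downstream enzymes may not accept the other intermediates. Substituting source-plant counterparts, or enzymes from a species that makes those compounds, should restore production.
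- The candidate may be specific, with other entry enzymes making the remaining compounds. A partial transcriptome could easily miss or merge paralogues.
- The host may lack enough of the other amino acids, especially if they are chain-elongated or otherwise unusual. Feeding them or coexpressing their biosynthetic genes would address this.

I would first express the candidate alone and with the downstream genes, alongside empty-vector and downstream-only controls. Look for all three immediate products and their conjugates, since leaves often glycosylate or otherwise divert intermediates. In parallel, infiltrate each labelled amino acid at about 1 mM three days after agroinfiltration and harvest a day or two later. Labelling can reveal weak production of the second compound, but feed the controls too, since host enzymes also use the label.

If the candidate is a CYP79, it may suppress the host's background, so subtracting the control could erase real activity. Check by expressing the downstream genes with a comparably active CYP79 that does not use the second amino acid, at matched strain doses. If the second compound disappears there but persists with your candidate, that suggests weak real activity. Report unsubtracted values beside the controls.

An entry product without its final compound points to a downstream block, which you can check by feeding that intermediate to downstream-only leaves. Production only after amino acid feeding points to supply.

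Next, assay the enzyme directly, using yeast microsomes with a reductase partner if it is a P450. Test the substrates separately and together, with the first as your positive control. If only that one is converted, sequence the producing tissue more deeply and screen paralogues.

You can do all this without transforming the source species. For now, report that the enzyme supports production of the first compound in a heterologous host with these downstream genes, with its native contribution still to be established.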